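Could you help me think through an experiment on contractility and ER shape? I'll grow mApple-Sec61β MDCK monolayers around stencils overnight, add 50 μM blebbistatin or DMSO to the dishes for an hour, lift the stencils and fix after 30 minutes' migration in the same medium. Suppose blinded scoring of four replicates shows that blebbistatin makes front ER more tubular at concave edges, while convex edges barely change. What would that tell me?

The first thing I'd weigh is that blebbistatin reaches every cell, so it might make ER more tubular everywhere, regardless of forces at the edge. Your convex edges argue against that, because they see the same drug for the same time and barely change. A general effect could still hide there if convex ER were already so tubular that the score couldn't rise. That would need DMSO values close to the top of your scale, which you can check directly. With reasonable headroom, it is an unlikely explanation, and interior cells in the same dishes offer a further comparison.

I'd also consider cell shape. Relaxed cells at concave edges may spread and thin, making crowded tubules easier to resolve. To explain your result, much of the apparent sheet in controls would have to be unresolved tubules. Some contribution is plausible, but it is unlikely to dominate if you score well-resolved peripheral ER at both edge types.

Your result would therefore support the idea that myosin II activity is needed to establish or maintain the more sheet-like front ER at concave edges, while the ER at convex edges depends little on it. That fits the contractile actomyosin cable typical of concave edges and the protrusion typical of convex ones. Report the difference in drug effect between the two curvatures. You wouldn't yet know whether the ER responds to tension itself or to the switch towards protrusion that follows when the cable relaxes.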